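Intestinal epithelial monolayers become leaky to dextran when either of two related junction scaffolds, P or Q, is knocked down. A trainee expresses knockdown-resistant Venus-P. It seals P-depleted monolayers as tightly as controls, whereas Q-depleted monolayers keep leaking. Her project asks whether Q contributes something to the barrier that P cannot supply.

**1. P was supplied only with Venus attached. Why does that matter despite full self-rescue?**

The tag might leave sufficient function for P's role but too little for Q's.

**2. What should she do next?**

She should retest both knockdowns with resistant, untagged P and Q beside the fusion, checking expression and including unrescued and undepleted monolayers.

**3. Which outcome would support a unique role for Q?**

Adequately expressed, untagged P must correct its own loss yet fail where Q succeeds. If it seals both, P can substitute at that dose.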